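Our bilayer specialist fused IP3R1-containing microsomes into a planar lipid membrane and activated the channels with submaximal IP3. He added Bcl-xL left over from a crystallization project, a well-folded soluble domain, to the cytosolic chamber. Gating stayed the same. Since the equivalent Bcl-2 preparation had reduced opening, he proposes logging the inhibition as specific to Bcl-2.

Retest with full-length Bcl-xL beside the crystallization stock before claiming specificity. That stock lacks the membrane anchor, which appears necessary for purified Bcl-xL to inhibit IP3R1 but is dispensable for Bcl-2. The evidence is modest and comes from nuclear patches, so compare both forms directly in the bilayer at 0.1–1 µM.

Beforehand, use intact mass to rule out tail loss during expression, and verify that nanomolar doses protect liposomes from Bax. Even an exceptionally stable, crystallizable fragment can do nothing at concentrations where complete protein is active.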